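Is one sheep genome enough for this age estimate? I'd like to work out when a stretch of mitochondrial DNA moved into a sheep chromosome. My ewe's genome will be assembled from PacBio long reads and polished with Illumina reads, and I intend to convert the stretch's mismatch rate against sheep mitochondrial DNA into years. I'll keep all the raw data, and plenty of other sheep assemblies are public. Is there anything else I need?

Compare that locus across many sheep assemblies first, finding it by its nuclear flanks and aligning each copy to one mitochondrial genome. In pigs, certain insertions show about 2% divergence in some assemblies versus 10% in most, and so look five times younger. Whether sheep share this problem is unsettled, but it would make your date too recent. If identities agree, proceed. If yours is several points higher, check it against raw long reads anchored in unique flanks, and don't base the date on that copy alone.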